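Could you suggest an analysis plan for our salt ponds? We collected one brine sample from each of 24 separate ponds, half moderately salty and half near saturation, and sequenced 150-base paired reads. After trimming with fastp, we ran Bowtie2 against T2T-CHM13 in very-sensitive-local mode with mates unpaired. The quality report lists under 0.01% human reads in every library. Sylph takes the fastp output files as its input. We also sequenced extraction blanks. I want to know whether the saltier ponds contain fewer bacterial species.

You can use a standard richness comparison. Those Bowtie2 settings are a concern when they remove reads from host-rich samples before profiling, where they can sharply reduce the number of species detected. Your Sylph input comes straight from fastp, so the human alignment only supplies a figure for the quality report. It cannot have changed your counts, and there is no need to compare host filters.

1. Review read quality and trimmed depth for each library. Set aside failed libraries using criteria chosen before you look at the salinity result.
2. Profile the ponds and blanks with one Sylph version, database and set of options. Keep bacterial and archaeal calls separate, because your question concerns bacteria and brines are often rich in archaea.
3. Inspect the blanks for likely reagent contaminants, and apply the same exclusion rule to every pond. Remember that an abundant brine organism can also spill into a blank.
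4. Subsample the pond libraries to a common number of read pairs and profile them again, since deeper sequencing detects more species. Try several depths to see whether counts are levelling off.
5. Count bacterial species per pond at the common depth. Calculate Shannon diversity and evenness too, to describe how abundance is shared among them.
6. Plot the counts by salinity group, treating each pond as one replicate. Estimate the difference in mean richness with a 95% confidence interval, using Welch's method if the distributions are reasonably symmetric. If location or extraction batch varies, use a regression that accounts for it.
7. Report the difference, its interval, the depth and the database. Describe the outcome as detected richness, because Sylph cannot count species that lack a close reference genome.

If the saltier ponds have clearly lower counts, you can report that higher salinity is associated with fewer detected bacterial species.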